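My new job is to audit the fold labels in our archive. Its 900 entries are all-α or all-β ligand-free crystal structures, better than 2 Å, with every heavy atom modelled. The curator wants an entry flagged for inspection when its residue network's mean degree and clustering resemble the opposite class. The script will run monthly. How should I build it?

An outlier screen needs distinct groups, and these groups depend on a connection rule nobody has specified. An indiscriminate rule can bury a real difference under links common to both.

With customary 7–8.5 Å Cα contacts, probably because both folds gain triangles, I'd flag many correct labels and think the averages useless. Yet the cutoff would be at fault: they separate near 5.5 Å, only to fail by 5.0 Å.

For routine use I want more margin, which chemical links provide. I'll connect consecutive residues, hydrogen-bond donors and acceptors within 3.8 Å, hydrophobic side-chain carbons within 5.0 Å, oppositely charged side-chain nitrogens and oxygens within 6.0 Å, and disulfide sulfurs within 2.2 Å. I'll tune the hydrogen-bond distance first, expecting separation across 3.4–5.0 Å, and check both classes on held-out families with trusted labels before flagging anything.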